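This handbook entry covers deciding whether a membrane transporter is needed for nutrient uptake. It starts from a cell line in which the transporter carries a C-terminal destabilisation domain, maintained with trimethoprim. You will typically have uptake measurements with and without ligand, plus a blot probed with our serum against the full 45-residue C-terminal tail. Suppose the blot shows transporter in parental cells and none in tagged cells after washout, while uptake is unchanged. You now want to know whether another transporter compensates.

Show that your antibody detects the fusion in cells kept on trimethoprim before you investigate compensation. Until then, the empty lane tells you nothing about expression or depletion, and uptake may be normal because the transporter is still there.

1. **Choose a second antibody against a region away from the tail.** A polyclonal against a short tail can depend on very few epitopes. Tagging can abolish its binding even on a denaturing blot with the whole tail retained, possibly by removing the free carboxyl terminus. Evidence is too limited to say how often. Anti-tag antibodies also reveal fusions, but miss untagged protein.
2. **Run parental and tagged cells, each with and without ligand, on replicate blots.** Probe one with each antibody so that both face identical samples.
3. **Find the fusion in the stabilised lane.** This is the deciding step. Expect the native apparent mass plus the tag mass. If the serum detects that band, it is suitable. If only the second antibody does, reserve the serum for checking for native transporter. If neither does, stop, because expression is unconfirmed.
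4. **Measure depletion with an antibody that sees the fusion.** Calculate 1 − (washout signal / stabilised signal) from loading-normalised values in the linear range. Attaching a destabilisation domain does not guarantee that it regulates the protein.
5. **Dilute stabilised tagged lysate to set the detection limit.** This shows how much fusion an empty lane could hide, which parental lysate cannot do.
6. **Examine smaller bands.** Processing can separate part of the transporter from its degron. Fragments that shift in tagged cells retain the tagged end.
7. **Interpret uptake last.** If the fusion falls substantially and no native protein or stable fragment remains, compensation is worth testing, although residual transporter may still contribute. If the fusion persists, the experiment has not tested whether the transporter is needed.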